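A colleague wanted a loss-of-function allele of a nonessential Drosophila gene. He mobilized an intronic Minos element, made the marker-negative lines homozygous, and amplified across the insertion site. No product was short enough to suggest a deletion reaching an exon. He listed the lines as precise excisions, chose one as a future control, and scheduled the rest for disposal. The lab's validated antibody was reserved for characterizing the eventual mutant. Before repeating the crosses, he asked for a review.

The stocks should stay, because he may already have his mutant. Even after complete excision, a lesion too subtle or too far away for his PCR can eliminate detectable protein without touching an exon. His chosen control is equally untested. Such alleles are poorly documented, but his antibody can reveal them. He should use it now on every line, beside positive and null samples. Lines with reproducibly low signal need complementation tests against a deficiency, followed by sequencing of all introns and exons against the parental chromosome. Any control must show normal protein and phenotype.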